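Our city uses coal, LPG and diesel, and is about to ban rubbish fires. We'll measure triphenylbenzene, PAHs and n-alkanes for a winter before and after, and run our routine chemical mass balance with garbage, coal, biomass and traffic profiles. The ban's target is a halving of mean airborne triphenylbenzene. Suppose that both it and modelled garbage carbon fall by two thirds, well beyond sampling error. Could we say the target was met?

Your model omits a fuel that is in use, and fitted sources tend to soak up what an absent one emitted. Leaving out gas can inflate garbage carbon by about half, probably through shared PAHs, even with triphenylbenzene in the fit. That may well affect your modelled figures.

However, the error can only reach quantities that the model estimates. Your target concerns a concentration measured directly, which is the same whatever profiles you load.

So yes, it would be met. Report the two measured winter means and the confidence interval on their ratio. This question needs no refit.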